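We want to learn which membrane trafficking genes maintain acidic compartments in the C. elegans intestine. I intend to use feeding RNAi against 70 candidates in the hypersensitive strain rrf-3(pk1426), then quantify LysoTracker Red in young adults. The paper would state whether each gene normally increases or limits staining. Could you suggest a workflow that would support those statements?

Build in a wild-type comparison before you write them. With Nile red in eri-1(mg366), another enhanced strain, many hits weaken in N2 and some reverse outright. Whether that extends to rrf-3 or LysoTracker is an open question, so find out with your own hits instead of assuming their direction transfers.

First, assay them in N2 in four biological replicates. Divide each signal by the empty-vector signal for its strain, take the logarithm, and graph N2 against rrf-3. Look for opposite signs that replicate scatter cannot account for.

Next, test those clones on both strains in parallel, using one culture per clone and animals of equal stage. Carry empty vector and a positive control that you have validated for LysoTracker. Examine the worms for stalled development and intestinal damage.

If effects only get smaller in N2, treat rrf-3 as the more sensitive assay and write your statements. Put aside conflicts that vanish in parallel testing as likely run effects. For any that remain in healthy worms, publish each strain's result and base the gene's stated role on a mutant or rescue.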